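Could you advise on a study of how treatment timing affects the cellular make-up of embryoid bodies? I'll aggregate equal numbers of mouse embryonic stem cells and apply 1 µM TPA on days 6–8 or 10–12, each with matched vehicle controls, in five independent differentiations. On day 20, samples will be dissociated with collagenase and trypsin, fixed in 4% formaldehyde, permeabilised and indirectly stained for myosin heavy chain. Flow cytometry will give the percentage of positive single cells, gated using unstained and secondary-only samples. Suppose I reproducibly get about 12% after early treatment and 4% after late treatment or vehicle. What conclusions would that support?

Let's start with the denominator, since a percentage can rise when other cells disappear. Out of 100 control cells, we have 4 positive and 96 negative. To reach 12% with those same 4, we would need the negatives to fall to about 29, a loss of roughly 70%. TPA can affect growth and survival, but a change that large should show as much smaller embryoid bodies or a much lower harvest. More importantly, we are asking about cellular make-up, and the proportion would have changed either way.

Next, could dissociation create the difference? Myocytes can be hard to release intact, so we may underestimate their share. But every group is digested identically on day 20, at least eight days after treatment ends, and we would need a roughly threefold recovery bias confined to the early group. That is unlikely unless those samples digest visibly differently.

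Then we should match the label to the antibody. A pan-sarcomeric myosin antibody also recognises skeletal muscle, which can appear by day 20. Cardiomyocytes are the likelier bulk of the signal in ordinary embryoid bodies, and a cardiac marker such as Nkx2-5 would confirm that identity.

So we can conclude that TPA on days 6–8 roughly triples the proportion of myosin-positive cells, most likely cardiomyocytes, at day 20, while the same exposure on days 10–12 has no detectable effect. That is a timing-dependent change in composition. To claim more cardiomyocytes per embryoid body, we would also need total cell counts, and the mechanism remains open.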